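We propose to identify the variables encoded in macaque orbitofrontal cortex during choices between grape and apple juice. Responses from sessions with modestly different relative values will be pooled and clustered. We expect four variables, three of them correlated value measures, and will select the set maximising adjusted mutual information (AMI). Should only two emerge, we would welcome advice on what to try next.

The proposal counts entities that may overlap, and overlapping entities tend to register as one. At overactive fly synapses, an apparently single spontaneous event probably comprises several vesicles, so vesicle counts based on it run low.

Here, each cluster could similarly contain several variables. Correlation and variation between sessions probably merge them, and AMI penalises additions. Finding two would therefore not refute the hypothesis, and more pooled sessions might not help.

I recommend treating the maximum as conservative and reanalysing before recording again. Determine the number by regression, retaining each further variable that explains at least another 5% of responses. Separately, report AMI's best subset at every size, and whether the expected four recur across pools.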